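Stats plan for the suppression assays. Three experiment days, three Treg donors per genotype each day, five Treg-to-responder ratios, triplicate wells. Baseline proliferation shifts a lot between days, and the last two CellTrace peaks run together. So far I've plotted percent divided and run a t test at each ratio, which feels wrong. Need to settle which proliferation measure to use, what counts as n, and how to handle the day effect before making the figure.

I'll use division index, count each Treg donor as one replicate, and fit a single mixed model with day as a block.

1. Division index is the mean number of divisions per starting cell, so it captures both entry into division and how far cells go. I'll fit it with the undivided peak fixed from unstimulated responders and consistent settings within each day. Merged late peaks matter relatively little, because each generation is divided by two to the power of its division number. If fits are unstable, I'll use precursor-corrected percent divided, which also makes a good sensitivity check. The raw percentage in the divided gate overweights cells that have expanded.
2. Triplicates get averaged, leaving n = 9 per genotype, assuming different mice each day. The five ratios are repeated measures on each donor.
3. For the figure, percent suppression is 100 × (1 − division index with Tregs / division index without Tregs), using that day's responder-only wells. Negative values stay in, and the responder-only reference stays out of the test because it is zero by definition.
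4. In R, the model is suppression ~ genotype * ratio + day + (1 | donor), with ratio as a factor and unique donor IDs. Day is fixed because three levels are too few to estimate a variance well, and it stays in because normalising won't remove every day difference. If residuals look poor, I'll model log division index instead.
5. The main result is the genotype difference averaged across ratios, with its 95% confidence interval. I'll also report the interaction, with Holm correction for any comparisons at individual ratios. A simpler alternative is one area under the curve per donor across log2 ratios, analysed by genotype plus day.

The figure will show suppression against ratio, with faint donor curves, genotype means with confidence intervals, and symbols for day. Representative histograms go alongside, with raw division indices by day in the supplement.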